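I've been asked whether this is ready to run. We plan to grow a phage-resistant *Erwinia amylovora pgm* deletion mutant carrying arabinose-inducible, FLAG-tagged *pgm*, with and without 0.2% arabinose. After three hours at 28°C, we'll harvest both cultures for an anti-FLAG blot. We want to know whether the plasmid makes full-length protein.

My two cultures will differ in a sugar as well as in expression, and whatever comes along with a gene can be mistaken for it. In fly clock cells, even unrelated proteins can shift activity between day and night, possibly through the burden of making them.

For that to fool me, the sugar would have to produce my readout without the gene. With plaques it can: arabinose alone lets some phages infect this mutant, which mimics complementation.

But I'm scoring a tagged protein that only the plasmid encodes. My cells may well regain phage sensitivity from the sugar, and that can't give them FLAG-tagged Pgm. I'll run the pair as planned, load equal amounts, and look for an induced band of the predicted size.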